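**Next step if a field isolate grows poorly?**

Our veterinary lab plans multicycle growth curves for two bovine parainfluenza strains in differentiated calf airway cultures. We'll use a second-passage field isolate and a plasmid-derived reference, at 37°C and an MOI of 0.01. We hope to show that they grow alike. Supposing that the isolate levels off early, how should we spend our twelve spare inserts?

**Best answer**

Notice that equal titres are all that connects two differently sourced materials. A potency figure leaves the other contents free to vary, and their effects get blamed on the main ingredient. In carbohydrate analysis, for instance, a tissue-derived enzyme meant to remove only fucose can suggest that sugar is present when it isn't, probably because another enzyme rides along.

Your stowaways could be defective particles that obstruct normal virus, making two similar strains seem different at the isolate's expense.

Influenza shows that 0.01 is no guarantee against this: a passaged isolate can do worse there and at 0.1, yet match a rescued virus at 0.001. Whether yours does so needs testing. Ideally you would run all three doses, but with twelve inserts, use both strains at 0.001 and 0.1 in triplicate. Declare 0.001 the deciding comparison, and check that all those inserts become infected. Agreement there, with a flattened isolate curve at 0.1, would suggest that the stock is responsible.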